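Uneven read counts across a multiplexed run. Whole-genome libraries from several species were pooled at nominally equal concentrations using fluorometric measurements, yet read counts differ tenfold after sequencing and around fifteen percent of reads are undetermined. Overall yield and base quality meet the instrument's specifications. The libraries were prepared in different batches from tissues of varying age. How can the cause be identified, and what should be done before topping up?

The likeliest cause is that equal mass did not mean equal numbers of sequenceable molecules. Fluorometry also counts DNA lacking adapters, and ignores fragment size, both of which vary with batch and tissue age. Fifteen percent undetermined is high, however, and may be a separate indexing problem.

Start with the most frequent undetermined barcodes in the demultiplexing report, which costs nothing:

- A few abundant, unexpected pairs suggest a sample sheet error, such as a wrong index or a reverse-complemented i5. Correct it and demultiplex again, which may recover the missing libraries outright.
- Poly-G or N-rich indexes suggest failed index reads, often from poor colour balance. Check index-cycle quality and the index combination. Also map some undetermined reads to PhiX, since the spike-in ends up here.
- Many unexpected combinations of valid indexes suggest hopping or cross-contamination. Hopping usually accounts for only a percent or two, and is reduced by removing free adapter.

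Next, plot reads per library against batch, tissue age and fragment size, and run high and low performers through library qPCR and a TapeStation or Bioanalyzer. Low qPCR values relative to fluorometry indicate poor adapter ligation. Short libraries cluster preferentially and tend to be overrepresented. A peak around 120 to 150 bp is adapter dimer, which a 0.8x bead cleanup removes, though 1x or slightly higher is safer for degraded samples.

Before topping up, check duplication, insert size and endogenous content, and calculate each shortfall in unique mapped coverage. Libraries that are already heavily duplicated need remaking, preferably with more input or a single-stranded protocol for old tissue.

For the rest, the first run is the best calibration. Divide each library's reads by the volume originally pooled, then add volumes in proportion to the reads still needed divided by that figure. Requantify anything cleaned or remade, keep pipetted volumes above 2 µl, and pool very short libraries separately. If the top-up is expensive, check the new pool on a MiSeq Nano run first.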